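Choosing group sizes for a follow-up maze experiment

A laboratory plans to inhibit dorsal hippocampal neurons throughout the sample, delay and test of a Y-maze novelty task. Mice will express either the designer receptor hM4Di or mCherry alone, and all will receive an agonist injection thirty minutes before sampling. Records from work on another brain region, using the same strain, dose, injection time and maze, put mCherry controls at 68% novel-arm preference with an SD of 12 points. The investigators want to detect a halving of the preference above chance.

An earlier control mean is useful when the new controls will have essentially the same experience. One important exception arises in optogenetics. Moving light from sampling into the delay and test can reduce opsin-free animals to about chance, perhaps through visual distraction. Although the evidence is limited, such a move warrants a pilot of the new schedule, since there may be no preference left to disrupt.

This experiment inhibits neurons with a drug. Nothing flashes during scoring, and the existing controls have already received the same injection at the same time. Their mean is an appropriate baseline, and the standard calculation can proceed.

1. Define the outcome as before. Divide time in the novel arm by time in both goal arms and express it as a percentage, so that chance is 50%.

2. Find the margin available. Controls at 68% stand 18 points above chance.

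3. Convert the hypothesis into a difference with D = f × (control mean − 50), where f is the fraction removed. A halving gives D = 9 points, corresponding to 59% in the hM4Di group.

4. Calculate the group size. For 80% power at a two-sided 5% level, n ≈ 16 × SD²/D². Here that is 16 × 144/81, which rounds up to 29 mice per group.

5. Allow for exclusions, such as missed viral injections, at the laboratory's usual rate. Randomise allocation, counterbalance the novel arm, and score without knowing group identity.

6. Once the data are collected, confirm that controls exceed 50%, as in any novelty assay. Then compare the groups and report the difference with its confidence interval.

Lower preference in hM4Di mice would support a role for these neurons in the task. Because the drug acts across all three phases, it would not distinguish encoding from retrieval.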